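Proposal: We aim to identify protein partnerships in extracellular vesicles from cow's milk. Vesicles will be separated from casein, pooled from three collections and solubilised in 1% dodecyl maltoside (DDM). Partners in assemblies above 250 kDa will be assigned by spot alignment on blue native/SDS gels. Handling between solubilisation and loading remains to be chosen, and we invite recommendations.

Review: Much of this starting material is something other than protein, and the extraction will dissolve that too. Such passengers cannot simply be pelleted, and in quantity they may broaden bands until neighbours are indistinguishable. The passenger of concern here is membrane lipid. Should it broaden the native bands, alignments will be lost and the survey will underestimate how many proteins have partners.

Outer membrane vesicle extracts from one bacterial species can smear in this way after clarification, and they improve with washing by ultrafiltration. Lipid has not been shown to be responsible, and milk vesicles may behave differently, so I recommend a pilot.

The applicants should clarify the extract and divide it in three, leaving one part untreated. The others should be diluted about tenfold in cold native buffer with 0.5% DDM and reconcentrated on 100 kDa regenerated cellulose, which should hold their assemblies without greatly concentrating the detergent. One of these should be washed again with 0.1% DDM. Dye goes in last, and loads should be matched by a fresh protein assay. They should inspect filtrates for lost proteins, then adopt the fewest washes that yield discrete, aligned spots without new subcomplexes.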